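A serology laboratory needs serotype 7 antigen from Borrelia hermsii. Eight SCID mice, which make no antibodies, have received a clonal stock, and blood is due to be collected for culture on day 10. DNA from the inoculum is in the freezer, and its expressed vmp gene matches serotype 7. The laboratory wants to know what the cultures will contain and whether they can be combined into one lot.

Begin with one dividing cell. Gene conversion replaces its expressed vmp gene with probability r per generation, whether or not antibodies are present. With equal growth, the variant fraction after g generations is f = 1 − (1 − r)^g, or roughly rg. No antibody clears the founder, so it persists alongside its variants.

Taking r as 0.0001 to 0.001 and g as 30 to 50 gives only 0.3 to 5 percent. That reassurance is unreliable: expect most day-10 cultures to be mixed enough for routine typing to show it. Faster switching, unequal growth, culture outgrowth or PCR bias could explain the gap. The evidence is limited, and the true fractions are unknown.

Since variants accumulate with growth, the main remedy is to harvest as early as yield permits and minimize outgrowth. Day 3 is a reasonable starting point, but its support comes from immunocompetent mice, so choose the day by typing serial SCID samples.

Next, consider what a mixture produces. Each variant contributes its own expression-locus amplicon. Therefore, amplify that locus from each culture separately, and run digested and undigested products beside the inoculum. Once partial digestion is excluded, extra bands or fragments summing to more than the amplicon suggest a mixture. Inspect sequencing traces for overlapping peaks too, since a mixture can still match serotype 7 best.

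Resolve doubtful reads by deep sequencing or by cloning the amplicon. Each clone misses a variant with probability 1 − f, so n clones detect it with probability 1 − (1 − f)^n. A 95 percent chance of finding a 5 percent variant takes about 60 clones.

Finally, combine only cultures that meet the assay's purity requirement, and confirm the protein by immunoblot. If few qualify, collect earlier, reclone by limiting dilution and retype, or use recombinant Vmp.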